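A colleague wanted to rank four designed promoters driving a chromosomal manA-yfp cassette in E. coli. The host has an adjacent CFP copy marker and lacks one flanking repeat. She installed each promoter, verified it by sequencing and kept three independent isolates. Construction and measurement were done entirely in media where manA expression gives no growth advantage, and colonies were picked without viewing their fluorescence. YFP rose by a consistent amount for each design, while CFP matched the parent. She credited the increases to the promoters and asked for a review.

A hasty call from unchanged CFP can credit a promoter with expression that really comes from extra gene copies. That happens when cells have been selected for more of the gene's product. Rare duplications form even without a flanking repeat, some leave out the neighboring marker, and selection enriches and expands them. In such experiments, the selected gene's dosage has to be measured directly.

Her cells never went through that selection. More manA gave no advantage at any stage, and she did not choose colonies for brightness. Nothing would have lifted a rare duplication to high frequency, so there is no reason to expect one in her isolates. The agreement among independent isolates of each verified design also fits a promoter effect.

Her interpretation stands, and a copy-number assay is unnecessary. She should finish in the usual way by subtracting background, normalizing YFP to cell density at a comparable growth stage and dividing by the parental value. She can then rank the four promoters and report the spread among isolates.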